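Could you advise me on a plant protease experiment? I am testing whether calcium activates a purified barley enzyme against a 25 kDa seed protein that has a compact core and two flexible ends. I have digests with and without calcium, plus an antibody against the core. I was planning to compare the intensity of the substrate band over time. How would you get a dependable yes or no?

If calcium promotes only a short terminal cut, the trimmed protein will still bind your antibody and may run with the uncut form. Whether your enzyme does this needs testing. Prepare two substrate batches, each with one dye at a different tip, and remove unbound dye. Repeat the digests, use a gel that retains 2 kDa peptides, and scan everything down to the front before staining. Continue with the label that is released faster. Answer yes if any fluorescent product, however tiny, accumulates above both calcium-free and enzyme-free controls.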